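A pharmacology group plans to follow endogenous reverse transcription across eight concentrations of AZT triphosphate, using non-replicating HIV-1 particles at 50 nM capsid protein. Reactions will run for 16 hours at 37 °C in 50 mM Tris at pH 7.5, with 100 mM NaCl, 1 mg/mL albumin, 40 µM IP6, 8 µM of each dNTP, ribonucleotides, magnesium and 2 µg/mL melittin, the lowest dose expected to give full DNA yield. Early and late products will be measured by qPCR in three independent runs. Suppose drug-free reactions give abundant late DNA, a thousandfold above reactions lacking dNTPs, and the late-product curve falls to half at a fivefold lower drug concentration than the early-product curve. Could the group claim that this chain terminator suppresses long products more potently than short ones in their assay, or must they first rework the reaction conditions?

Your result runs in the direction the chemistry predicts. Every thymidine position is a chance to incorporate AZT, so a product requiring thousands of nucleotides should be lost at a lower dose than one requiring a couple of hundred. The question is whether working inside permeabilised particles, instead of with purified enzyme and template, could produce that shift artificially.

Melittin might damage the cores or restrict access, and unstable capsids would preferentially lose late products. But you are using the lowest dose expected to give full yield, IP6 is there to stabilise the capsid, and the drug-free reactions make abundant late DNA. Any fixed inefficiency also divides out when each curve is normalised to its own control. Carried-over plasmid cannot account for a late signal that is a thousandfold dependent on dNTPs.

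Could sixteen hours exhaust the nucleotides? Assuming a typical 2,000 capsid proteins per particle, you have 25 pM particles, and roughly 20,000 nucleotides each would consume 0.5 µM of the 32 µM supplied. That is negligible. Competition from dTTP and ATP-dependent excision of AZT can both shift the absolute potency, but both amplicons are measured under the same conditions, and your claim is confined to this assay.

That leaves DNA made in the virions before the reaction, which is mostly short and could put a drug-resistant floor under the early curve. Your stated background figure covers only late DNA, but a fivefold shift from this cause alone would need a floor approaching half the early signal, which is unlikely with such vigorous synthesis. A glance at the early amplicon in your existing reactions without dNTPs will cover it.

I am confident you can make the claim without reworking the conditions. Report the roughly fivefold difference with its uncertainty across the three runs, as consistent with cumulative chain termination.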